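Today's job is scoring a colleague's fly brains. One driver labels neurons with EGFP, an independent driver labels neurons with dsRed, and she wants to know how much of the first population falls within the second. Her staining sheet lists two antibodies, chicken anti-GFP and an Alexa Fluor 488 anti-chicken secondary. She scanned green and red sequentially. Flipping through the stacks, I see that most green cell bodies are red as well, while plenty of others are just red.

Would anything make these green cells falsely red? I'd worry if she had boosted dsRed with an untested rabbit anti-RFP, since some of those pick up EGFP as well. But her only primary is anti-GFP. The red channel shows dsRed's own fluorescence, so there is no anti-RFP to validate and no reason to restain. I'll score as I normally would: outline the green cell bodies, call each one red or not against background, and calculate the double-labeled fraction per brain. I can read that overlap as neurons shared by the two drivers.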